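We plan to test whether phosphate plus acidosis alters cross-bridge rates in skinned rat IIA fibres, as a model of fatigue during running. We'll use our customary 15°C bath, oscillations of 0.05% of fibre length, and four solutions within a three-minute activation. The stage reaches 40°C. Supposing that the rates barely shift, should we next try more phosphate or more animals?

Before either, ask why a question about a warm animal is being put to a cold fibre. If the reason is that fast fibres supposedly fall apart, you have inherited a limit from other people's methods. Such limits can reflect the strain of the method as much as the weakness of the material.

Here the damage probably depends on end attachment and imposed movement, and your movement is minute. Cooling may therefore buy little while hiding the response you want. In human IIA fibres, this treatment even changes direction, slowing kinetics at 25°C and quickening them at 37°C.

I would try body temperature next. Suitably prepared human I and IIA fibres both tolerate three minutes of maximal activation there, with about 5% excluded. That is only grounds for hope in rats, so run a pilot. Clip onto glutaraldehyde-fixed ends, include ATP regeneration and 1 mM dithiothreitol, and activate once at 15°C. Relax, reset sarcomere length and warm over 1–2 minutes, keeping your tiny oscillations. Count the fibres that fit poorly or lose over 10% of their tension, and size the warm experiment from that fraction.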